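Bafilomycin is meant to reveal where a vanishing protein goes, by preserving it in lysosomes, the cell's digestive compartments. Yet long treatment can leave the protein in the Golgi, an earlier stop, probably because the same acid pump works there too.

Neuroscientists meet a related difficulty. Blocking N-type calcium channels can raise calcium entry into dendrites, because partner potassium channels open less and the electrical spike lengthens. In each case, a drug's effect includes a neighbouring process.

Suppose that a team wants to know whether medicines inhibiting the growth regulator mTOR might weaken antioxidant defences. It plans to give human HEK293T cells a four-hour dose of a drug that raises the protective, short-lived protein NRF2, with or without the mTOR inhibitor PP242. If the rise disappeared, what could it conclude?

Here too one drug stands for one process. If PP242 also disables something else supporting NRF2, a whole class of medicines could be blamed for one compound's quirk.

PP242 can prevent this rise when starvation and the mTOR inhibitors Torin1 and rapamycin do not, so it probably acts through another target. A short-lived protein need not depend on mTOR to accumulate. Laboratories report mixed results, and the team must check for itself.

With no known neighbour to examine, it should compare all four treatments. Torin1 matters most, being a different chemical aimed at the same active site. At doses suppressing mTOR equally, agreement would justify genetic tests. Until then, the conclusion concerns only PP242.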